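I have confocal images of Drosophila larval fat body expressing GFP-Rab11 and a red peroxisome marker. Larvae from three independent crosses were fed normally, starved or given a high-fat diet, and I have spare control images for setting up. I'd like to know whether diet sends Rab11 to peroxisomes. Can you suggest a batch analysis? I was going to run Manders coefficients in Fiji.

First, run Plot Profile across several peroxisomes from each diet and see whether the green peaks sit on the red ones or next to them. Rab11 rides on endosomes, which could accumulate alongside peroxisomes without changing Manders coefficients or intensity inside the mask. Normalizing to a surrounding ring could even suggest depletion.

If the peaks always match, go ahead with Manders. If any diet shifts them apart, batch all three through a proximity calculation. Apply median and top-hat filters, threshold, and slide a box over the masks. With m red pixels, p green pixels and u pixels in either, each box scores min(m/p, p/m) × (m + p)/(2u), or zero if a color is missing. Average the nonzero values and compare means per cross.

On your spare controls, try widths of 4, 8, 16 pixels and onward to cell width, then lock whichever separates them best. Check threshold sensitivity and dropped boxes.

Treat the index as unproven in flies. Verify it against distances from randomly repositioned puncta, excluding lipid droplets, which squeeze organelles together. An increase shows nearby accumulation only.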